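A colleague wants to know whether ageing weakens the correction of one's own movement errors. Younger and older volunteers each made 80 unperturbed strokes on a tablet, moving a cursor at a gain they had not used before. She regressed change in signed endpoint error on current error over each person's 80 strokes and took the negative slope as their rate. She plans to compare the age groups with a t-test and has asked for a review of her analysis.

The group comparison should wait, because these rates mix learning the tablet's gain with correcting self-generated error. Early strokes tend to miss widely in one direction, which gives them great leverage and pulls the rate down. If older volunteers begin with a worse guess about the gain, they can appear to correct less even when their settled behavior is identical. A constant-rate state-space model fitted to everything would not automatically help, since the same large errors would drive it.

Recompute each volunteer's rate from their own steady state. Start with the final ten signed errors and estimate their mean by intercept-only robust regression with bisquare weights. Note the width of the 95% confidence interval, which for n strokes is 2·t(0.975, n−1) times the standard error. Extend the window backward by one stroke, refit, and continue until all 80 are included. Select the window whose interval is narrowest. Settled strokes tend to tighten the interval, and strokes from the learning period loosen it.

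Inside that window, robustly regress e[t+1] − e[t] on the error e[t], with an intercept. Record the negative slope, its confidence interval and the strokes used.

Next, plot each series with its window marked. The selected errors should be level and close to zero. A window is produced even for someone who never finished learning, so be wary of very short ones and report how many people in each group failed to settle. The rule rests mainly on simulation evidence, so also check that a somewhat later start gives similar rates.

The rate is roughly one minus the lag-one autocorrelation, and pure independent noise scores about one. Compare it with shuffled errors from the same window, and avoid calling it a fraction corrected.

Then run the age comparison on these steady-state rates. A difference will be much harder to explain by how wrong people were at the start.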